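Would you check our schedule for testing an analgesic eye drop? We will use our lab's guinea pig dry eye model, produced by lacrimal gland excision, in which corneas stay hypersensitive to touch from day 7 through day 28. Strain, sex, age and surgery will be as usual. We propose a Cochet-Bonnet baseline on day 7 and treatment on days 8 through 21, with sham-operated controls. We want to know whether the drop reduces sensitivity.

Your schedule is sound. Early baselines cause trouble when a model goes numb before becoming hypersensitive, as guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine do around day 10. Your model stays hypersensitive from the baseline until after the last dose, so no numb phase can confound the comparison.

With your usual veterinary monitoring and humane endpoints in place, examine the eyes and measure thresholds on day 7. Confirm that operated animals blink at a longer, softer filament than the sham controls do, and randomize them to drug or vehicle.

Treat on days 8 through 21. Have a masked examiner measure all groups on the same days, at a consistent interval after dosing. Compare the drug group with the concurrent vehicle group, so that any natural drift in sensitivity is accounted for. Check the corneal surface and nerves too, and credit a reduction as benefit only if they are no worse.

You have no need for a longer induction or another timing pilot. Go ahead with the day 7 baseline.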